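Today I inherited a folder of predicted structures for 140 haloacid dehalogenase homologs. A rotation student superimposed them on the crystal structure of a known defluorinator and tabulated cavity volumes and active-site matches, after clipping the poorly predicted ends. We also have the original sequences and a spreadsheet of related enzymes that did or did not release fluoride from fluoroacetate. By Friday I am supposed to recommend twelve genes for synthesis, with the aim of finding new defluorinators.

Sorting that table would be quick, but it would assume that the pocket decides specificity. Compactness in simulations does not reliably identify defluorinators, and measuring a static model gives me no reason to trust it more. Enzymes with matching active sites can behave differently because distant residues contribute, including the C-terminus that we clipped off. Choosing by clade would not rescue me, since the activities are intermingled.

I need the untrimmed sequences back. I can use the structures to guide their alignment with the assayed enzymes, then remove invariant columns and one-hot encode the remainder. I will fit a 1,000-tree random forest to the measured positives and negatives, tuning it by cross-validation. Besides repeated stratified 80/20 splits, I will withhold entire sequence clusters and compare against copying the nearest homolog's label. If both predict poorly, I will simply order a diverse dozen.

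Otherwise, nine slots go to varied candidates above roughly 0.8 probability and three to lower scorers. This ranking has little prospective validation, so fluoride assays must decide what we call active.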